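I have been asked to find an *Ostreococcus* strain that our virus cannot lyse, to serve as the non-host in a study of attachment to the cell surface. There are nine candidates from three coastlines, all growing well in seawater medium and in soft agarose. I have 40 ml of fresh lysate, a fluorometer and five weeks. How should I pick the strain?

My first thought is to infect nine tubes and take a survivor. But I would be choosing something because nothing happened to it, and then relying on that under other circumstances. A null response only covers the conditions tried. Worse, picking the nulls gathers up whichever cases the test happens to miss.

My survivors would therefore include any weak hosts that tubes fail to reveal. For less susceptible *Ostreococcus*, liquid can miss something like half of the lysis seen on plates, though that rests on few strains. If the virus then attached to my supposed non-host, I might conclude that it binds cells it cannot kill, when it can kill them.

So lytic host range depends on the format, for reasons nobody has established. Plates alone won't do either, since the occasional pair lyses only in liquid. All nine get both tests, from the same starters and lysate, under the same light and temperature.

For plates, I'll embed exponentially growing cells in 0.15% agarose, add duplicate 3 µl spots and score after seven days, noting even turbid clearing. For tubes, I'll use 10^6 cells and 10^7 particles per ml and follow fluorescence against controls for fifteen days. I'll also count particles at the start and end, because virus can multiply without visible lysis. I'll record the three results separately, choose a strain negative in all of them, and call it "no detected lysis".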